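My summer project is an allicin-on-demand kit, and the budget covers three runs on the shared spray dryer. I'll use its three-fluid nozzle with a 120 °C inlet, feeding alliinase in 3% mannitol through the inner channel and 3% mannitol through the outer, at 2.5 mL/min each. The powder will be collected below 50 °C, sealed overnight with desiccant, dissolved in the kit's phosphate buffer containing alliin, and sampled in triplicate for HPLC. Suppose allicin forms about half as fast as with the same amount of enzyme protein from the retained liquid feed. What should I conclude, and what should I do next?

We would have half the activity per unit of protein, but would that mean half the enzyme was destroyed? Powder lost in the cyclone cannot explain it, nor can dilution by the outer feed, provided we matched measured protein. Allicin instability should affect both assays similarly, and mannitol dissolves quickly enough that a long lag seems unlikely. Our triplicates show assay precision, though they still describe only one drying run.

It is tempting to blame the 120 °C inlet. Yet evaporation keeps droplets much cooler, and we collect below 50 °C, so lowering the inlet might spend a run just making damper powder. The formulation is a stronger suspect. Mannitol tends to crystallize away from protein, leaving little protection during drying, and two miscible feeds need not form a protective shell.

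Still, even a surviving enzyme only registers if it holds its cofactor, pyridoxal phosphate. Nothing in our feed or buffer supplies any. If processing loosens it, recoverable enzyme would look dead beside a liquid reference that kept its cofactor. We can't say that is more likely than unfolding, but it calls for a different remedy, and we can test it with powder we already have.

So we conclude only that drying, storage and reconstitution together halved the usable activity. Before booking the dryer, we incubate dissolved powder and retained feed for 30 minutes with and without about 20 µM pyridoxal phosphate, then add alliin and compare initial rates. If the cofactor closes the gap, it goes into the kit. If the gap remains, we spend run two replacing mannitol with trehalose in both feeds at the same settings, and keep run three to repeat the better version.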